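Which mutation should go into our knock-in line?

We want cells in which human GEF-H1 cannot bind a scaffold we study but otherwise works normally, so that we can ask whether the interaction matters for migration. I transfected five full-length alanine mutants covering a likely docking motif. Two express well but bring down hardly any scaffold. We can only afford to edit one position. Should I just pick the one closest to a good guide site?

Best answer: First check whether either mutation simply switches GEF-H1 off. Phosphorylation at S886 holds it inactive on microtubules, and a distant substitution can raise that phosphorylation enough to abolish binding. You could end up blaming the scaffold for a migration defect caused by general inhibition.

Confirm the numbering in your isoform. Then transfect six constructs in parallel: wild type, S886A, both candidates, and each candidate combined with S886A. Blot the precipitates for GEF-H1, scaffold and phospho-S886, using S886A as the antibody's negative control. Divide the scaffold and phospho signals by precipitated GEF-H1. Compare singles with wild type and doubles with S886A, which may bind more on its own.

Drop a candidate if it raises phosphorylation and binds again with S886A, because it probably acts through regulation. Partial recovery could mean mixed roles. Favour one that leaves phosphorylation unchanged and fails on both backgrounds, then check its folding, a second partner and downstream signalling. How often such indirect losses occur is unknown, so let this panel decide before you choose guides.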